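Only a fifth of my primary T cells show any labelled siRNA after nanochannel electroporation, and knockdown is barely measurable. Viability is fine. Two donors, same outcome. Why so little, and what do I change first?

My best bet is poor contact between the cells and the channels. T cells are small and nonadherent, and only those seated tightly on an opening get a useful dose. With 20% loaded, even perfect silencing would barely show in bulk, so change the loading first.

- To improve contact, coat with poly-L-lysine, spin on no more than a monolayer at 200 to 300 g for five minutes, and pulse promptly without disturbing them. Use gentle suction if your device allows it. Spinning alone may not seal cells onto polycarbonate, so if that is your membrane and uptake stays poor, compare it with one coated in about 12 nm of alumina. This probably works by speeding adhesion, so T cells may not benefit.
- The pulse may be too weak, especially for small resting cells. Raise the voltage in roughly 20% steps, then the pulse number, until viability starts to fall. Activating with CD3/CD28 for two to three days also helps, if your experiment permits.
- The siRNA may not be moving through. Put the negative electrode on the siRNA side, clear trapped air, and try 1 to 5 µM.

To separate these, image the device straight after pulsing, beside an unpulsed control. Bright cells only over channels suggest positioning, uniformly dim cells suggest pulse or dose, and blank patches suggest air.

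Then sort the labelled cells and measure mRNA at 24 to 48 hours, including a validated positive control siRNA. If only the control works, change your target siRNA. If delivery stays low, nucleofection is the established fallback for primary T cells.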